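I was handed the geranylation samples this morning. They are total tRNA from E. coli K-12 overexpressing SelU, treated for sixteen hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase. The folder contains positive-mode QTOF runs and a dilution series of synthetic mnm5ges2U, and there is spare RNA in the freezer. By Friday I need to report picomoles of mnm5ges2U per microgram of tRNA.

These peaks come from enzymes cutting the residue out of a chain, and it can emerge three ways: free, still joined to uridine, or as an unidentified product 154 Da heavier. Sixteen hours probably left little dinucleotide, but that cleavage apparently feeds the heavier product too. I could therefore undercount in a digest that looks finished. Spiking would bypass the very step I doubt.

My priority is m/z 594.2, initially ±0.2, across the whole gradient. I'll refine that mass and also pull 440.221 (free) and 746.247 (dinucleotide). I'll believe peaks whose isotopes and modified-base fragments fit and which are missing from enzymes alone.

Then I need area divided by response factor for each form, summed and divided by micrograms digested. My curve covers only the free form, so using it throughout means writing "semiquantitative."

The product's abundance isn't established, and I can't borrow a correction. I'll vary enzyme and time on the spare RNA to see whether the sum holds. Negligible extras would justify ordinary calibration. With large, uncalibrated ones, Friday's number is a lower bound.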